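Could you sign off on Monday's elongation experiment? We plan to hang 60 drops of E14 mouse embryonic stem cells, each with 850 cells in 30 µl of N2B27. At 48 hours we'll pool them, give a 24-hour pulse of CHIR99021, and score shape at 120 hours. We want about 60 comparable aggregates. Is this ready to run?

Look first at how you are setting size. You control the cells per compartment and rely on them all to join one body. Whether cells do that can depend on both the liquid and the shape holding it, so a counted inoculum alone doesn't define a starting size.

Your compartment is an N2B27 hanging drop, where 800–1,000 of these cells typically form multiple aggregates of unequal size within two days. Nobody knows which feature of the medium is responsible. You would probably begin with well over 60, and could mistake the effects of their mixed sizes for an inconsistent response to the pulse.

Single aggregates are the rule in drops with serum and LIF, and in N2B27 in round-bottomed wells, so change your vessel before Monday. Seed a counted suspension into non-adherent, round-bottomed 96-well plates. Start near 300 cells per well and test roughly 200–800, because all 850 in one aggregate would risk disorganisation or multiple outgrowths. Keep the pulse at 48–72 hours. Just before adding it, confirm that each well holds one aggregate, and leave them in separate wells so that they cannot fuse.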